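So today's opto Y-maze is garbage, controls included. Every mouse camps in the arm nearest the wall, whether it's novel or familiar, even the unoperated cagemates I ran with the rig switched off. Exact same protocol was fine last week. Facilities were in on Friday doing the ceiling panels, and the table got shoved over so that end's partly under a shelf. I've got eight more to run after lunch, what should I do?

It's almost certainly the shelf. It has made one arm darker and sheltered, and mice will choose cover over novelty. Your unoperated cagemates rule out the surgery and stimulation, so fix the room before running the other eight.

1. Move the table back, matching the maze position and orientation to a frame from last week's video. If it won't go back, pull it clear of the shelf, with all arms well away from the wall.

2. Measure the light on the floor at each arm end. A phone lux app will do for comparison. Aim for your usual level, with the arms within about 10 to 20 percent of each other, and bounce a lamp off the ceiling if needed.

3. Check that the wall cues, camera and tracking zones are where they should be. Since the ceiling was disturbed, also look for changed lighting or a new draught, and clean any dust off the maze.

4. Give two or three spare mice, ideally new to the maze, five minutes each with all arms open. They should keep moving and visit all three, with no shared favourite.

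5. If they still camp, clean the maze and rotate it 120 degrees. A preference that stays with the room position means light, cover or airflow, while one that follows the arm means odour or the maze itself.

6. If the spares explore normally, run your eight, with the novel arm counterbalanced across groups. Otherwise postpone, because a day's delay costs less than wasting their first exposure.

Exclude this morning's whole session and record why. You can retest those mice in about a week with new cues, analysing them separately because they've seen the maze before. If the morning and afternoon animals weren't balanced by treatment, retest both sets so that experience isn't confounded with group. Once the table is right, tape its leg positions on the floor.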